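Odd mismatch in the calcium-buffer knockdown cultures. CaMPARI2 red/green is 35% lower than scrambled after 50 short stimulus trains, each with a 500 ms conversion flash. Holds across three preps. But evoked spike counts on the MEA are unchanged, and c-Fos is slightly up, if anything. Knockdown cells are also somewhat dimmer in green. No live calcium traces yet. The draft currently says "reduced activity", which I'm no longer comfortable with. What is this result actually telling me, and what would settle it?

It suggests CaMPARI2 spends less time calcium-bound during the flash, which needn't mean less firing. My bet is that reduced buffering makes transients taller but briefer, giving a slow, saturable sensor less time to convert. For now, write "reduced CaMPARI2 photoconversion despite unchanged evoked spiking".

To settle it:

1. Record the same trains with a fast, low-affinity dye, loaded lightly and spectrally separate from CaMPARI2 or in sensor-free sister cultures. Look for higher peaks and faster decay.
2. Move a 100 ms flash through the train and at least a second beyond, since conversion can peak 500 to 750 ms after a brief stimulus. That lag isn't universal, so find each group's peak. Faster decay predicts a larger deficit after the train.
3. Convert both groups in ionomycin and saturating calcium, subtracting background and matching expression. A persistent gap implicates the measurement.

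Dimmer green could reflect lower expression or higher resting calcium, which immunostaining the sensor and Fura-2 would distinguish.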